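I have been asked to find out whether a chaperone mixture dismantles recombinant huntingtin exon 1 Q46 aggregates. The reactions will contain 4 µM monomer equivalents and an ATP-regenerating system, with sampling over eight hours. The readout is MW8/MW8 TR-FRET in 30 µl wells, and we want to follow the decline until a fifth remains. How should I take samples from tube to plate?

I will be following a shrinking signal in a well that still contains all its unbound label. Such measurements can run out of sensitivity early, probably because only labels bound close together count, while all the others stay behind as background. A clumped target may also expose far fewer sites than its subunit count suggests.

My instinct is to dilute to 10 nM to avoid antigen excess, but then even time zero would probably be blank. Starting at 80 nM would be more deceptive. Losing just over half the aggregate would take me below detection, and I might report complete disassembly.

The number I cannot reason out, and have to look up, is the limit. For MW8/MW8 TR-FRET it is roughly 40 nM, with about two log units of range, on limited evidence. The picomolar limit for this pair applies to washed electrochemiluminescence.

So I will work backwards from the last point. Starting at 800 nM final leaves 160 nM when a fifth remains, about four times the limit. Each well gets 6 µl reaction, 9 µl buffer with albumin and Tween-20, and 15 µl mix containing 5 ng MW8-terbium and 50 ng MW8-d2. First I will titrate aggregates in matching buffer, to confirm that the response is proportional from 160 to 800 nM.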